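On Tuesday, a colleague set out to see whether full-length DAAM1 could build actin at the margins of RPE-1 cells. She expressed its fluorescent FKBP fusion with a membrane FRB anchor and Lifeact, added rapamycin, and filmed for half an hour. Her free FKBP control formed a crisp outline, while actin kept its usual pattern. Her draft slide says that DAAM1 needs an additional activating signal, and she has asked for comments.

Release DAAM1 from the actin network before judging its activity. The crisp outline shows that the anchor works, but filaments may still be holding the formin inside. She should repeat with 1 µM rapamycin and 500 nM latrunculin A, taking frames every minute until actin nodes appear and DAAM1 reaches the margin, usually in 15–20 minutes. Three rapid washes in warm medium containing 1 µM rapamycin will then permit regrowth, which she must film immediately. The slide should wait until she has compared that recovery with the same treatment minus rapamycin.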